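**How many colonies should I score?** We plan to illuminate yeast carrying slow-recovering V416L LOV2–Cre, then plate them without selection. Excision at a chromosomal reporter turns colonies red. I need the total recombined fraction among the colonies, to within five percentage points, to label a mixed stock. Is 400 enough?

**Best answer.** Plasmid loss is the usual worry, but chromosomal excision stays scorable after the Cre plasmid has gone.

You are also borrowing a mutation meant to change just one property. Such changes can disturb others that depend on the same structure. LOV2 recovery mutations can raise dark activity, possibly by loosening the cage, and may shift deactivation far less than in the isolated domain. Labs' results are mixed, so anyone crediting recombination to light should check unlit cultures.

Your label makes no such claim. A cell that recombined in darkness belongs in your total as much as any other. Leak could move the fraction, but the binomial sampling error is largest at one half, and even there 400 colonies give a 95% interval of about five points either way. Mix well, freeze the stock when you plate, score 400, counting only wholly red colonies as recombined because sectors reflect later excision, and report the fraction with its interval.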